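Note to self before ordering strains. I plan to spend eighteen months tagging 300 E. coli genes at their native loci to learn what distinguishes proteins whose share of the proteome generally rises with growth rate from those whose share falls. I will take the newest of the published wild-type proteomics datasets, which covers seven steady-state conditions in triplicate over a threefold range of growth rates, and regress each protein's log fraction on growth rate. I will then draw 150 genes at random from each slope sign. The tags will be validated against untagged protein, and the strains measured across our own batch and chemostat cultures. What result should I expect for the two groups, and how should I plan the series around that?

The tempting expectation is that my two groups will reproduce their assigned slopes, with translation and biosynthesis rising and scavenging and stress proteins falling. I know that much as general E. coli physiology, but it mainly describes abundant, strongly regulated proteins. Would a random draw behave as well?

The tags could distort abundance, but I am validating them against untagged protein, so that is covered. Fractions must sum to one, so expanding ribosomes push other shares down. That does no harm either, since share is exactly what I want to explain.

What about the labels themselves? Every protein gets a sign, including those that are flat, noisy or peaked at intermediate growth. I could demand a small standard error, and triplicates help there. Yet I would still have only seven conditions, each changing the environment along with the growth rate. A protein induced by one poor carbon source could have a precise negative slope that vanishes in my chemostats. Extraction or quantification biases that vary with condition would also repeat across triplicates. So a stricter cutoff within this dataset cannot establish that a protein generally rises or falls, and being newest does not help.

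That worry survives, and it is expensive. My own cultures would expose the bad labels only after I had built the strains, and I might then blame the tags or hunt for features separating two partly arbitrary groups. Other wild-type datasets are already published, however, so testing whether the signs travel should take only days.

As designed, I expect the group averages to differ in the predicted direction, with heavy overlap and a substantial minority of genes flat or reversed. I am fairly confident of that pattern, though I cannot put a number on the reversals.

I will hold the order and fit slopes separately in several independent datasets, spanning different laboratories and both batch and chemostat growth. Then I will draw at random among genes with a consistent, appreciable slope, and limit my conclusions to those classes. If fewer than 150 qualify on either side, I will build fewer strains.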